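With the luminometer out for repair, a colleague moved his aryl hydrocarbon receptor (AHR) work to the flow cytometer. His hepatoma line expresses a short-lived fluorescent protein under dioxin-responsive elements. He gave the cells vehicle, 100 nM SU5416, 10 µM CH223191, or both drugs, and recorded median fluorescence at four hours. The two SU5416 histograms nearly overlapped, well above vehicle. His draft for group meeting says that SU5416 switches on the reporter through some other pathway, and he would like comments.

Test SU5416 in AHR-deficient and receptor-restored cells before proposing another pathway. SU5416 requires AHR and its partner ARNT, yet largely escapes CH223191 in short hepatoma reporter assays. Changing the detector does not change that pharmacology, so overlapping histograms are expected. The hundredfold excess guarantees little, because the antagonist is ligand-selective and 100 nM SU5416 may be saturating.

To calibrate the blocker, he should proceed as follows.

1. Establish the time course and dose response on the cytometer.
2. Titrate CH223191 against fixed SU5416, with 1 nM TCDD in parallel. If TCDD also escapes, troubleshoot the assay.
3. Titrate SU5416 to below its EC50, with and without 10 µM antagonist. Inhibition only at low doses suggests competition, while little shift anywhere suggests selectivity.
4. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval across independent cultures.

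Retention of 80 to 100% is only a planning guess. The evidence comes from luciferase assays and other labs' findings are mixed, so these titrations are his check that it applies.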